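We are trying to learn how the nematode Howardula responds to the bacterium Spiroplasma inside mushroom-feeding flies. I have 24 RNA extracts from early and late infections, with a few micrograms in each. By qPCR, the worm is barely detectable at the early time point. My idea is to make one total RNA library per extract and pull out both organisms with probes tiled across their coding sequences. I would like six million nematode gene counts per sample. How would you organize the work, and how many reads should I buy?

I would make two libraries per extract. Leaving rRNA off a panel does not guarantee that it washes away. A bacterium can yield about 90% coding reads while a eukaryote in the same material yields only 20-30%, with much of the remainder being multimapping rRNA. Your early infections are most at risk, because scarcity makes this worse.

1. Split the RNA first. Use a poly(A)-selected portion for the Howardula capture, which should make about half its mapped reads countable. Use total RNA for Spiroplasma. Share one total RNA library only if an extract runs short. Any worm transcripts lacking poly(A) tails would also need unselected material.

2. Build the probes from the annotation you will use for counting, since genes without probes mostly disappear. Screen them against worm, bacterial and fly rRNA, and drop supposed coding genes that overlap rRNA from the counts. The source of the carryover is unsettled, so screening alone may not prevent it.

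3. Calculate reads as desired counts / (target-mapped fraction × coding fraction). Begin with coding fractions of 0.9 for Spiroplasma, 0.45-0.55 for selected worm libraries and 0.2-0.3 for unselected ones, taking the lower values for early infections. If half your reads map to the worm, you need 6 million / (0.5 × 0.45), or about 27 million. Total RNA can reduce the mapped share too. Supposing it were a quarter, you would need 6 million / (0.25 × 0.2), or 120 million. Add a margin for duplicates.

4. Pilot the extract with the weakest qPCR signal. These starting values rest on little evidence, and not every lab sees the problem. Align to all three genomes together, keep multimappers so that repeated rRNA loci show up, and measure the target-mapped, coding, multimapping and rRNA fractions. Revise the order accordingly. If rRNA dominates a shared library, consider remaking it with selection.

5. Subsample the finished data and confirm that the number of detected genes plateaus. Weakly expressed genes are the first to be missed.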